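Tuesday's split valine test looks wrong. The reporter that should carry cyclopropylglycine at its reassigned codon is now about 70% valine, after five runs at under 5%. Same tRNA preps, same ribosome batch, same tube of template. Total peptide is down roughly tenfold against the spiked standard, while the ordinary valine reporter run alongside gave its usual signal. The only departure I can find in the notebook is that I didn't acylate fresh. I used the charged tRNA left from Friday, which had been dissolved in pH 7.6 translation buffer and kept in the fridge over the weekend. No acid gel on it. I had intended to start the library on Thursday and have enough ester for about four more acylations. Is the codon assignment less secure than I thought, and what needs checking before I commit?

Your assignment is probably fine, and the tRNA almost certainly deacylated over the weekend. Aminoacyl esters hydrolyse at pH 7.6 even in the fridge. Also, 70% of a tenth is 7% of your usual yield, so the absolute amount of valine product is close to its old background. You lost the correct product.

One acylation should settle it before Thursday:

1. Charge a fresh batch and dissolve it in 1 mM sodium acetate, pH 5.2, just before use.
2. Run the reporter with fresh tRNA, uncharged tRNA and any of Friday's leftovers, comparing absolute amounts against your standard.
3. Go ahead if fresh tRNA restores the yield and under 5% valine. Friday's should resemble the uncharged control.

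If yield stays low, check charging on a microhelix by acid gel, since the ester stock or flexizyme may have deteriorated. Only if charging is good and valine stays high would I hold the library and look for misreading or recharging by ValRS.

Keep spare charged tRNA as single-use dry pellets at −80 °C. Check that the remaining three acylations cover your selection rounds, and start making more ester now if they don't.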